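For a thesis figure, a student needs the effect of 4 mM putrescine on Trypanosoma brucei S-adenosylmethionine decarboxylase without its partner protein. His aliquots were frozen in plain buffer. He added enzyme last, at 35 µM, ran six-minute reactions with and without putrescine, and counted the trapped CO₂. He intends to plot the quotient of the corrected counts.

Let f be the activated fraction averaged over the assay, and R the full stimulation. The measured rate is basal × [(1 − f) + fR], so his quotient equals 1 + f(R − 1). Activation appears slow even at millimolar putrescine, so six minutes probably leaves f small and understates R.

To bring f near one, he should first incubate enzyme with and without putrescine for two hours at 37°C, then add substrate and divide the corrected rates. Basal activity reportedly survives unchanged. Evidence for the timing is limited, so he should vary the wait to confirm a plateau and a stable control.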